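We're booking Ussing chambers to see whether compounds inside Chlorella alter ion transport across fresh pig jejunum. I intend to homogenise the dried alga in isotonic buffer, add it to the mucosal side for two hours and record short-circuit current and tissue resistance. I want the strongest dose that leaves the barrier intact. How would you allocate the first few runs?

Most people would dilute one homogenate until resistance holds steady. However, cultured IPEC-J2 pig intestinal cells, exposed for up to eight hours, tolerate about ten to a thousand times more Chlorella extract when the powder is washed before disruption. Should tissue behave similarly, you could dilute away your transport response needlessly.

Spend those runs comparing preparations. Halve a 10% w/v suspension, wash one half twice in buffer at low speed and restore its volume. Homogenise both alike. Test both extracts, the retained washes and buffer alone for two hours, covering 1% to 0.0001% starting powder in tenfold steps. Follow resistance and inspect the epithelium afterwards. Compare any improvement at equal blank-corrected pigment, since one that disappears there counts as lost material.

"Can I count on washing to help with real tissue?"

No. Mucus-covered tissue could respond differently, and washing could remove your active compound. If the gain survives pigment matching and the transport response remains, use washed extract at half its limit and report both limits. If the limits coincide, leave the powder unwashed.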